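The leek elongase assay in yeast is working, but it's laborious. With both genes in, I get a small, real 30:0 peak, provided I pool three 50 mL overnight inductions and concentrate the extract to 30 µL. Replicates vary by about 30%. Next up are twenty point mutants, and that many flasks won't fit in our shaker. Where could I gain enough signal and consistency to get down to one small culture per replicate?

Your biggest gain is probably at the GC. If you're using FID or full scan, switch to selected ion monitoring, with m/z 74, 87 and 466 for methyl 30:0, which often gives tenfold or more over full scan. Inject 1 to 2 µL pulsed splitless, with a clean liner at about 300 °C. Going from 150 mL to 10 mL means finding fifteenfold overall.

Next, lengthen the induction, since overnight is short for these products. Preculture in selective raffinose, add 2% galactose at an OD600 of 0.4, and compare 24, 48 and 72 hours using 10 mL in vented 50 mL tubes. Run your unmutated pair and empty vector in triplicate, aiming for a peak ten times your quantification limit so that weak mutants remain measurable.

For consistency, dry and methylate each pellet in one tube with a close internal standard such as 27:0 or 31:0. Report 30:0 as a fraction of all chains of 26 carbons and longer too, which cancels much of the biomass and recovery error.

If that falls short, try both genes behind the constitutive GPD (TDH3) promoter on high-copy plasmids in a wild-type diploid, grown in selective glucose for 72 hours. With maize pairs this can favor 30:0 more than galactose induction does, but leek may differ, so compare it with your best induction. You can also put both genes on one plasmid if they're separate, or try codon optimization. Settle this before making the mutants, and include the unmutated pair in every batch.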